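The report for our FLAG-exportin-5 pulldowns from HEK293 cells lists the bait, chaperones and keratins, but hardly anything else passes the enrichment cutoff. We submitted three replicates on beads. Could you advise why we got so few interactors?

My best bet is that the export complexes fell apart. Exportin-5 binds cargo tightly only with RanGTP, and lysis exposes these complexes to cytoplasmic RanGAP and RanBP1, which dismantle them. Check the unfiltered protein table for Ran while considering these causes, likeliest first.

1. If bait is abundant but Ran is scarce, suspect RanGTP loss. Add purified, GTP-loaded RanQ69L at about 2 to 5 µM during lysis, keep 2 to 5 mM magnesium throughout, and omit EDTA.
2. If Ran is present without eEF1A or ILF3 enrichment, suspect RNA degradation or harsh washing, since many partners bind through RNA. Omit nucleases, add RNase inhibitor, bind for an hour, and wash three times quickly in 100 mM salt, finishing without detergent.
3. If expected partners are enriched but miss significance, look for an outlying replicate or imputation problems. Reanalysis may be enough.
4. If bait coverage is low or chaperones dominate, suspect poor recovery or misfolding. Check recovery by western, and express nearer endogenous levels. The keratins are handling contamination.

Before resubmitting, run a small pulldown with and without RanQ69L, alongside untagged cells, and blot for Ran and ILF3. If that fails, try immobilised recombinant exportin-5 with RanQ69L and extract, or TurboID labelling in cells.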